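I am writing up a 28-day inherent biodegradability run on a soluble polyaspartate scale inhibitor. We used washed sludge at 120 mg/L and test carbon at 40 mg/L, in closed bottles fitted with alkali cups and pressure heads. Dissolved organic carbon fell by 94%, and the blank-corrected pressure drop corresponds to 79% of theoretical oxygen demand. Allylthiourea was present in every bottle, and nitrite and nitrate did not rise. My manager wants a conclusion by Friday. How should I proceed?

The pressure heads are what matter here, because they give you oxygen consumption from the very bottles in which carbon disappeared. With no nitrification, that consumption reflects oxidation of organic material.

Trouble arises when a polymer is judged on dissolved carbon alone. Its breakdown products can bind to solids over several weeks and pass for degraded material. The warning sign would be high removal with oxygen uptake far behind and below 60%. Your uptake is well above that level, and a 15-point gap is ordinary, since growing cells retain some carbon.

Go ahead with the write-up:

1. Confirm that the reference reached 60% within 14 days and that blanks used at most 150 mg O₂/L.
2. Check that replicate relative standard deviation is at most 20% and final pH is 6.0–8.5.
3. Report 79% biodegradation, calculated as 100 × (test uptake − blank uptake)/theoretical demand, with 94% carbon removal as support.

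If those checks hold, conclude that the inhibitor biodegraded under inherent-test conditions. Describe your setup, because this variant is not standardized. No repeat is needed.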